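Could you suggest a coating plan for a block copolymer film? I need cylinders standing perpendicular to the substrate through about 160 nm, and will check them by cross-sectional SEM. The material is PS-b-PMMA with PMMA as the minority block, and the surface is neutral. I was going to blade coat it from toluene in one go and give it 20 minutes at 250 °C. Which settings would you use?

The most important change is to apply the film as two 80 nm coats. A single 160 nm coat will leave your cylinders randomly oriented even after that anneal, whereas two coats give vertical cylinders through the full depth. It could be that each coat briefly organizes as a separate thin film, or that rewetting and drying set the direction.

Use a 1–3 wt% solution, set the gap near 50 µm, and adjust the speed within 15–35 mm/s until one pass dries to 80 nm. Apply the second coat over the dry first one. Check that the total is close to 160 nm, and adjust your settings if the toluene is taking up much of the underlying layer. Then anneal as planned and inspect the entire cross-section.

Keep the minority block in mind when you share the recipe, since polystyrene cylinders stand up in one coat and lie flat in two. For your PMMA cylinders, write two 80 nm coats into the protocol and use them for every sample.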